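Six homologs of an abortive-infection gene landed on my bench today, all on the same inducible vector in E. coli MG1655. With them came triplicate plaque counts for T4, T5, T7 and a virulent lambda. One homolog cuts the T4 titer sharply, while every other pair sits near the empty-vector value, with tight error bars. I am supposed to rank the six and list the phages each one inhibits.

I cannot rank them yet. Plaques can survive a substantial cut in progeny per infection, and more plating would just repeat that blind spot. I need liquid replication for all 24 pairs, in biological triplicate.

After confirming equal growth, I will infect matched, induced cultures at 0.01 phage per cell and shake for roughly three hours, catching the control after hundredfold amplification but before its plateau. I will titer cell-free samples on defense-free MG1655 and rank within each phage by log10(control titer / homolog titer). Only pairs negative both ways get "no defense detected."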